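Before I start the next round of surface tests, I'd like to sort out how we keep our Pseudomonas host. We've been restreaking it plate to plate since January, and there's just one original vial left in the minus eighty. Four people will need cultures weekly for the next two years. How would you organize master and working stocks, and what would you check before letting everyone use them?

I'd make a two-tier bank from the original vial and retire the January line, since months of restreaking can change phage receptors and biofilm behavior.

Scrape the vial without thawing it, return it to the freezer, and streak onto tryptic soy agar. If growth is pure and uniform, pool five to ten colonies into broth, grow to late log phase, and freeze ten master vials in 15 to 20% glycerol. Pooling avoids banking a chance mutant. Keep a few in a separate minus eighty.

Four people over 104 weeks need 416 single-use vials, so plan on about 500 aliquots of 100 to 200 µL. Make 125 every six months, each batch from a fresh master. If space is tight, share one weekly streak plate, which needs about 125 vials altogether. Either way, discard plates after a week, never refreeze, and stay within five passages of the original.

Before release, thaw vials from the start, middle and end of the fill and check purity, colony appearance and viable count. Confirm the master's identity by MALDI-TOF or sequencing. Most importantly, titer a reference phage stock on each batch, looking for normal plaques and a count within about twofold to threefold of its established value.

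Run the January line alongside once before discarding it, so you know whether drift could have affected your earlier results.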